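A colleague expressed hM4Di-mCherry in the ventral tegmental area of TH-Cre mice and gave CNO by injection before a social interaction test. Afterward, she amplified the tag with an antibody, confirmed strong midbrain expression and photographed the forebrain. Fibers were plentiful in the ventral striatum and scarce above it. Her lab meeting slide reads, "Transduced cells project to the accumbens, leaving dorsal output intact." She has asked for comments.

The slide overstates the images, which establish only that little receptor was detectable dorsally. Despite strong somatic expression and amplification, the fusion can miss axons whose output falls when CNO inhibits their cell bodies. She should map projections in comparably injected mice expressing unfused mCherry, confirm similar midbrain labeling, and stain and image both groups identically. Any extra territory is potentially affected. Calling dorsal output intact requires measuring release there with and without CNO. For now, the slide should read, "Receptor staining was mainly ventral, but inhibition may have included dorsal projections."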